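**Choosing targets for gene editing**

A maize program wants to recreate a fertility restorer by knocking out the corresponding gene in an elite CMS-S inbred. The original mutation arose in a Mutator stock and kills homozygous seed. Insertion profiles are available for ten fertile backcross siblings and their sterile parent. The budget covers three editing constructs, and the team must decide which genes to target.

The editing can succeed only if the right gene reaches the shortlist, so begin with insertions found in most of the fertile plants. Requiring all ten is unsafe. Because unrestored pollen fails, each backcross selects fresh restoring mutations at any of many loci. One plant sired by such a grain removes the true target from a strict intersection, and the constructs may be spent on bystanders.

For an exception rate e, the risk is 1 − (1 − e)^10, or about 40% if e is 0.05. This rate is poorly known and should be updated by genotyping more relatives. Choose the smallest allowance giving about 95% binomial probability of retention or better. Here, accept eight of ten, subtract the sterile parent's insertions, and retain near misses even beside perfect matches.

Before ordering constructs, verify absences by PCR and cross each noncarrier with a CMS-S plant heterozygous for the original restorer. Normal kernels reveal a different restorer and excuse the absence. About half defective kernels indicates allelism and weakens the target. Separate linked survivors with recombinants, and then commit the budget.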